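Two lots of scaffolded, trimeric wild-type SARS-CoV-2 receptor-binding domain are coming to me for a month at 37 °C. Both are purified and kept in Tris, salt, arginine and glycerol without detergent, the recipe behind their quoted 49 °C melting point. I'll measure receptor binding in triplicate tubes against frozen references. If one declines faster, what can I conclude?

I'm relying on a borrowed melting point, and an abundant additive can move one through many weak contacts. In 0.75% CHAPS this construct melts near 37 °C, probably because detergent favours unfolding, and would belong near 25 °C. Detergent results vary among labs, even in direction, so such formulations need their own curves.

But that requires detergent, and these lots never meet any. The quoted value describes my very buffer, leaving a real 12 °C margin, so they should start almost entirely folded. I'll proceed at 37 °C. A consistently faster decline would mean that lot is less durable under these conditions.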